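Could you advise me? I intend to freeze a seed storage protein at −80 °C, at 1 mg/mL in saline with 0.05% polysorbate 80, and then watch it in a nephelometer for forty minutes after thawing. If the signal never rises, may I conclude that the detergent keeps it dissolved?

You would be checking one requirement of success and assuming the rest, which lets hidden failures count as successes. Microbiologists meet this when Pseudomonas mutants clear milk agar normally, yet lack a second enzyme needed to grow well on milk protein alone.

Your signal tests whether particles are growing. It leaves open whether they already formed in the freezer, so you might credit the detergent with protein you had lost.

A level signal alone doesn't prove rescue. Nor does your dose, although it helps some proteins. Freeze samples with 0, 0.025, 0.05 and 0.1% polysorbate, ultracentrifuge after thawing, and read the supernatants against matching blanks. Calculate loss as one minus their absorbance relative to never-frozen protein, and look for the dose that brings it to zero.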